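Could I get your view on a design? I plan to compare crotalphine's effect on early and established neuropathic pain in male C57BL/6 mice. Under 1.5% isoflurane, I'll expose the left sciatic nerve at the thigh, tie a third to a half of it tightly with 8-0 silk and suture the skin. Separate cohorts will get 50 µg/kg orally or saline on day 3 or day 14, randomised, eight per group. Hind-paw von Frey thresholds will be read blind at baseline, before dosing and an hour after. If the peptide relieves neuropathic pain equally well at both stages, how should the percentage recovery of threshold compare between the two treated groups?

It should be about the same in both treated groups, within the scatter you'll get from eight mice each. I'd calculate recovery as the rise after dosing divided by the drop from baseline to pre-dose, times 100. That scales each mouse to its own deficit, and partial ligation should give a clear deficit on both days. The saline groups should stay near zero.

I do wonder about the wound, which is fresh on day 3 and largely healed by day 14. To skew the comparison, though, it would have to cause a sizeable share of the paw's hypersensitivity, and that share would have to respond differently to crotalphine. Your incision is up at the thigh, while the filaments touch the sole. Exposure alone usually shifts paw thresholds only slightly, and that is fading by day 3, whereas tightly tying up to half the nerve lowers them profoundly. So nerve injury dominates the deficit at both stages, and equal relief should show up as similar percentage recovery above each day's saline group.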